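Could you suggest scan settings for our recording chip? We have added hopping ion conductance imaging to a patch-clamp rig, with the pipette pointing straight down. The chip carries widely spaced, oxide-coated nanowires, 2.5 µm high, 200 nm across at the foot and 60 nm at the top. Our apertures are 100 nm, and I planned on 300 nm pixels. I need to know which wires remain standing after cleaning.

Change the approach direction first. Your walls are arctan[(200 − 60)/5000] = 1.6° off vertical, and your pixels will usually miss those tiny tops. Current flows almost freely beside such a wall, so the setpoint may be reached only at the chip. Standing wires could vanish while bent ones show up, badly distorting your count.

1. Mount the pipette and hopping actuator together at about 40° above the chip, so that approaching a wall restricts the current.
2. Make hops longer than height/sin 40°, about 3.9 µm.
3. Rotate the chip and repeat to cover the shadows, which stretch height/tan 40°, about 3 µm.
4. Correct the slope of the step-like traces and convert to chip coordinates. Height equals w sin 40° + u cos 40°, where w runs back up the pipette and u is perpendicular and upward.
5. Measure noise on a calibration grid at 40°.

These are planning estimates, and the effect rests on few observations. Rehearse on a spare chip, using electron microscopy beforehand for shape and spacing and afterward for damage.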